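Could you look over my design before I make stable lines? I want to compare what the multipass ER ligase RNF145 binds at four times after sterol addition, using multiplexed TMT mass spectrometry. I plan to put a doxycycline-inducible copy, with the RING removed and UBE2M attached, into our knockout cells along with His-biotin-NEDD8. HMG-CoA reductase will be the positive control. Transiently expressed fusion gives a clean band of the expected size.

Most people would start with that construct, since it keeps the membrane contacts. However, a membrane-embedded fusion can give a clean band while transferring hardly any NEDD8, leaving your TMT channels to compare background.

Before making lines, add two RING-free fusions: the smallest cytosolic segment that might bind substrates or ubiquitin chains, and a version extended through any neighboring binding region. Don't reject them because the reductase sits in a membrane. With AMFR, the soluble ubiquitin-binding CUE domain is enough to direct labeling of membrane-anchored FAF2.

Transfect all three separately into sterol-treated knockout cells with tagged NEDD8, alongside unfused RNF145. Blot for expression, total conjugates and modified reductase. Make lines only from fusions that increase both kinds of labeling, preferably two, and use nickel followed by streptavidin purification for the time course. Confirm hits with intact RNF145.

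This advice rests on limited experience with AMFR, and fragments may miss recognition within the bilayer, so let your own pilot pick the construct.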